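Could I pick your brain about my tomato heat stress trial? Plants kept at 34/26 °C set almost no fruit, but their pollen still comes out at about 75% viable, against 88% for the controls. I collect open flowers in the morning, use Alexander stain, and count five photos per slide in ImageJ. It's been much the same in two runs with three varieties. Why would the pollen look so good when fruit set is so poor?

Alexander stain only shows that a grain contains cytoplasm, so heat-damaged pollen can stain well yet never germinate. That's my best bet, but check these in order:

1. The pollen may not grow. Germinate it for three hours at 25 °C in 10% sucrose, 100 mg/L boric acid and 300 mg/L calcium nitrate, alongside controls.
2. Too little may be released, which squashing anthers conceals. Vibrate flowers over a slide and compare the amounts shed.
3. Stigmas may protrude beyond the anther cone and miss the pollen, so inspect some flowers.
4. The pistils may be damaged, or the flowers aborting.

Reciprocal crosses on about 20 emasculated flowers each should settle it. If control pollen restores set on heated plants, the problem is pollen or its delivery. If heated pollen also works on controls, suspect delivery.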